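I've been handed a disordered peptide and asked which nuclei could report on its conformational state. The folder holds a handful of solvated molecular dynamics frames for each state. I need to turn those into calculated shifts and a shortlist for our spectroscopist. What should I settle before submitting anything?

I'll make continuum alone my default for any DFT. With so few frames of compact and extended proline-rich chains, explicit waters cost most of the separation, despite giving better amide proton values. SPARTA+ goes first anyway, being cheaper and at least as discriminating. I'll score every nucleus, whatever its type, by mean gap over pooled standard deviation.

Other labs' results are mixed, and my peptide could differ, so I'll pick several residues now and run them both ways. Where useful separation survives, waters stay. If it drops throughout, I'll strip them.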